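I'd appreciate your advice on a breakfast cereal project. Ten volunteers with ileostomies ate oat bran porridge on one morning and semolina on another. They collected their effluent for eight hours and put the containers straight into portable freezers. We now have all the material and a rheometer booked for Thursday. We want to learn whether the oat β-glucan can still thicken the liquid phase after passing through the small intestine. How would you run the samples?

Because the effluent was frozen, its β-glucan may barely register, which you could mistake for breakdown during digestion. Prepare two tubes of each supernatant. Cap one, give it 10 minutes at 80°C, then mix and cool it. Run both with the same rheometer settings and present both results.

Do this for semolina too, as heat can raise baseline viscosity, and calculate heated oat minus heated semolina for each volunteer.

This approach rests on sparse pig evidence, so compare a few fresh human samples before treating the recovered values as physiological.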